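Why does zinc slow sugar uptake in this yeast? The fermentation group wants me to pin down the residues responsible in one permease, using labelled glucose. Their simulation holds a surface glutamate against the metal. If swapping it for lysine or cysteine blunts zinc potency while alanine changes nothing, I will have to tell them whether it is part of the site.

First I'll measure the glutamate-to-zinc distance in any zinc-bound experimental structure. Around 2–2.5 Å supports contact, and much farther means trying closer residues. Labs report conflicting outcomes, so this permease needs its own check.

The shifts and simulation cannot decide it. Lysine and cysteine cost the dopamine transporter severalfold in zinc potency in cultured cells, at a spot that accepts alanine and probably isn't a ligand. I'll assume yeast could fool me likewise.

Lacking that distance, I'll tell the group the contact remains open and start making alanine mutants of the alternatives.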